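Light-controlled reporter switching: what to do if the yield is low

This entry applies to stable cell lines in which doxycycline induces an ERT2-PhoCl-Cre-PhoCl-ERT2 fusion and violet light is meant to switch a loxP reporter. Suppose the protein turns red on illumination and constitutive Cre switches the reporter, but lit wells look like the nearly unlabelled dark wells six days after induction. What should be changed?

Replace the construct. Cre caged on both sides can photoconvert without recombining, a failure established in HEK293T cells. Your controls reveal it but cannot explain it, and 4-hydroxytamoxifen will not rescue it. Use Cre-PhoCl-ERT2-ERT2, with full-length Cre and an unblocked N-terminus, so that one cleavage detaches both anchors. This restores light-induced switching in those cells at the price of some dark recombination. Limit that by sorting low expressers before adding the reporter and titrating doxycycline from 2 and 10 nM. Because induced switching also falls, keep expression just high enough for your required yield.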